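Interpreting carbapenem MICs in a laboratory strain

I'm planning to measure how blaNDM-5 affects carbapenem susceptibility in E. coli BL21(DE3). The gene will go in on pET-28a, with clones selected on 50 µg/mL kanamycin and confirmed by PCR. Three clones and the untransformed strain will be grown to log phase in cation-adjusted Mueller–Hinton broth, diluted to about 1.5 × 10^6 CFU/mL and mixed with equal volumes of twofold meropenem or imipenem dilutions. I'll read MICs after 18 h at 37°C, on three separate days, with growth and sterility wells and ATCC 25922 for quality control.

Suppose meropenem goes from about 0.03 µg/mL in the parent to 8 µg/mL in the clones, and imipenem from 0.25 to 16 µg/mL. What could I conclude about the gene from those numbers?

An MIC records whether cells grow to visible turbidity, so the question is what else could let these clones grow in so much more drug. The shifts are about 256-fold for meropenem and 64-fold for imipenem, or eight and six doubling dilutions. The final inoculum, about 7.5 × 10^5 CFU/mL, is acceptable and matched between strains.

The clones carry a plasmid backbone that the parent lacks. However, its kanamycin marker is an aminoglycoside phosphotransferase, which does not act on carbapenems, and pET-28a encodes no β-lactamase. Plasmid burden might move an MIC by roughly one dilution, far short of six to eight. Without a functional insert, the clones should read close to the parent. An empty-vector strain would document this, but is unlikely to alter the conclusion.

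Expression is also artificial. Without IPTG, leaky T7 transcription in BL21(DE3) can still supply enough enzyme to protect cells. Low expression or plasmid loss would understate the effect and could not create it.

With quality control in range, the numbers support the conclusion that blaNDM-5 is functionally expressed and sufficient to confer a large loss of susceptibility to both drugs in this host, with both MICs above the CLSI resistance breakpoint of 4 µg/mL. The absolute values belong to this construct, strain and medium, so they do not predict MICs in clinical isolates, and the larger meropenem shift does not by itself show faster hydrolysis of that drug.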